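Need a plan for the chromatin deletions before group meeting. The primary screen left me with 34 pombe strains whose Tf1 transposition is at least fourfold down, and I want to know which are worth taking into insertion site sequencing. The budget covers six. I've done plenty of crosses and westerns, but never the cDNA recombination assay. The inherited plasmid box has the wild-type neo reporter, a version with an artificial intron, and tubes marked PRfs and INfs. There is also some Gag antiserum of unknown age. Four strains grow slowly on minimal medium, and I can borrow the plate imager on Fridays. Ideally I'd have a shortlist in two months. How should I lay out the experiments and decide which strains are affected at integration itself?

Use the recombination assay as your main filter. You want strains with low transposition but normal Gag, integrase and recombination, indicating that cDNA is made and reaches the nucleus.

1. In weeks 1 and 2, sequence the plasmids and pilot both assays in wild type. INfs should retain substantial recombination with little transposition, while PRfs should lose both. Check that the frameshifts carry the intron for use as recombination controls. Request or make integrase active-site mutants in the same reporter. Test the antiserum on induced and uninduced cells, and transform the 34 strains meanwhile.

2. In weeks 3 to 5, assay four transformants per strain twice, with controls on every plate. Induce patches without thiamine for four days at 32°C. For recombination, replica the intron reporter strains directly onto YES with 500 µg/ml G418. For transposition, pass through 5-FOA before 5-FOA plus G418. Schedule readouts for Fridays.

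3. In weeks 5 and 6, quantify the best dozen and controls as resistant colonies per viable cell and blot for Gag. Give the four slow growers equal generations of induction. If the antiserum fails, request another. Get anti-integrase too, since low integrase would mimic an integration defect, and confirm that the active-site mutants keep the protein but lose transposition.

4. In weeks 6 to 8, verify deletions by PCR and check linkage or complementation, starting crosses as candidates emerge.

Choose six with reproducible transposition defects and recombination near or above your active-site mutants' mean, favouring healthy strains from different complexes. INfs sets the bar too low because Tf1 integrase promotes recombination even without catalysis, so a strain that only matches it may have an earlier defect. Passing suggests a late defect without proving a direct role in integration. Low Gag suggests an expression or stability problem. Normal Gag with low recombination could reflect reverse transcription, import or recombination itself, so check cDNA by Southern blot if you need more candidates.

Before starting, check the deletion marker. Standard kanMX deletions already resist G418 and would need a marker swap or a different reporter.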